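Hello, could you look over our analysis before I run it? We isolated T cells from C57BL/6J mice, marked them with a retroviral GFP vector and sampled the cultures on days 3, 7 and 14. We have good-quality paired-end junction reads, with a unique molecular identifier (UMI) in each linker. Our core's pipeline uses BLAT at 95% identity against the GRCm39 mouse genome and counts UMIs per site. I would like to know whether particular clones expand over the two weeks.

The natural first move is to run the core's pipeline as it stands, and I would do that.

A 95% identity cutoff becomes dangerous when the DNA beside an integration differs from the reference, as it can in an immortalized line. All reads from that site share the difference, so a whole clone can be discarded. Your cells are fresh from C57BL/6J, the inbred strain on which GRCm39 is based. Their flanks should match almost perfectly, and the cutoff leaves ample room for sequencing errors. You have no reason to change aligners or run a series of relaxed cutoffs.

Here is the plan.

1. Check the linker structure and save each UMI. Trim vector and linker sequence before alignment so that it does not count against identity.
2. Run BLAT at 95% against GRCm39 and keep pairs whose ends map consistently.
3. Require the first three genomic bases after the vector to match exactly, with at least 60 bases aligned. This removes doubtful junctions.
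4. Put reads that fit several locations equally well in a separate report. Mouse DNA is rich in repeats, and clustering these reads can create apparently abundant sites that do not exist.
5. Merge positions within about seven bases, confirming that the number of sites is stable around that window.
6. For each sample, divide a site's distinct UMIs by the sum over all sites. Keep UMIs as the main measure, since shear-length counts would understate a clone that became dominant.
7. Include the core's usual control of known copy number. A clone with k copies should give k major sites near 1/k each.
8. Use identical settings on all three days, and plot each site's fraction with its UMI count.

Look for sustained rises supported by plenty of molecules. Sites with only a few UMIs can appear and disappear through sampling alone.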